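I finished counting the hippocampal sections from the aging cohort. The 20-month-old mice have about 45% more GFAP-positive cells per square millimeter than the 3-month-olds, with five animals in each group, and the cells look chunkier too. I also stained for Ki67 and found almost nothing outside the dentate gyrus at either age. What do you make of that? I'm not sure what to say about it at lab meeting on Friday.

Most likely the old mice have about the same number of astrocytes, but more of them express enough GFAP to be counted. GFAP rises with age, and astrocytes with thicker, brighter processes are easier to spot and more likely to be caught in a section. That fits the chunkier look, and hippocampal astrocyte number generally changes little or only modestly with age.

The Ki67 result agrees, and labeling in the dentate is a useful positive control, which should be much sparser in the old mice. However, Ki67 only shows cells cycling when the tissue was collected, so it can't exclude slow addition over 17 months.

Before Friday, I'd do three things with the material you already have:

- Plot each mouse as one point, with a confidence interval for the difference, and split by subregion if you can.
- Compare hippocampal areas at matched levels, since shrinkage raises density, although it is unlikely to explain 45%.
- Look at an unstained channel or a no-primary section from an old mouse. Lipofuscin fluoresces broadly and can inflate counts, so check that counted cells have a nucleus and processes.

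The deciding experiment is to co-stain spare sections for SOX9 and GFAP, leaving out the subgranular zone, where progenitors express both. If SOX9 density is unchanged while the GFAP-positive fraction rises, existing astrocytes have upregulated GFAP. If SOX9 density rises too, follow up with stereology for total number, and a few weeks of EdU or BrdU if you want to look for slow division. S100B with SOX10 exclusion is a reasonable substitute for SOX9.

At the meeting, show matched images from both ages and say something like: "Aged mice have about 45% higher density of GFAP-positive cells, which look hypertrophic, with no evidence of ongoing proliferation outside the dentate. That suggests mild astrocyte reactivity, and I'm testing whether the number changes using an independent marker."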